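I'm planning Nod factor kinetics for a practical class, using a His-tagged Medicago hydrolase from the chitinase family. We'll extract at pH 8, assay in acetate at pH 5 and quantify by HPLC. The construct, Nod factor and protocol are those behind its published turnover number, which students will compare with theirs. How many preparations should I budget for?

An inherited setting always makes me pause, because it can shortchange whatever it wasn't chosen for. In neuroscience, the rule for picking time points can decide whether recorded or simulated neurons show the clearer pattern. Similarly, your routine can hide a chitinase's Nod factor activity while leaving chitin cleavage visible.

That requires a mismatch between the procedure and the reaction of interest. Your published turnover number comes from this very enzyme, substrate and procedure, so the combination works. Stay at pH 5 and budget for three independent purifications, since batches can vary widely. Keep conversion below 25%, and fit a Michaelis–Menten curve to each.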